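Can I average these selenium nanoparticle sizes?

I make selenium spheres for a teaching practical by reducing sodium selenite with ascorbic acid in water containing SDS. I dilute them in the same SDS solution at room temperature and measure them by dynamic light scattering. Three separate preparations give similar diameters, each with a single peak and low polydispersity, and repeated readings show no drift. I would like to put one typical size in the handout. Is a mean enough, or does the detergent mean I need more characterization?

A mean with its standard deviation is enough for your handout.

Detergents need extra attention when they are used to wash selenium particles made by bacteria, which carry a natural, lipid-rich cap. With those, 2% Triton X-100 can produce more clumping than boiling 10% SDS while removing less cap. The SDS outcome is itself unpredictable, ranging from no clear size change to stepwise growth with cap loss, even for one strain, with no known explanation. Labs do not all see the same pattern, so readers with bacterial particles should check it by measuring coating and aggregation separately.

You made yours with ascorbic acid. There is no bacterial cap to disturb, and your dilution keeps the stabilizer concentration the same.

Average the repeat Z-average readings for each preparation, then calculate the mean and standard deviation of those three values. Call the result a hydrodynamic diameter, and give the polydispersity, temperature and SDS concentration with it. Run the customary blank of your diluent. Protein, sugar and lipid assays would add nothing here.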